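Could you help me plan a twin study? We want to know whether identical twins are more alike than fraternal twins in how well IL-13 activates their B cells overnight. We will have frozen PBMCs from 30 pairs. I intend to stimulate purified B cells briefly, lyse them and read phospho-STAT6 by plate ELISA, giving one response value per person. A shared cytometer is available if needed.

A strong early phospho-STAT6 signal does not guarantee that B cells will respond the next day. An occasional donor has plenty of it yet fails to induce CD23. The evidence in primary cells is thin, but your ELISA would score any such twin as a strong responder, so pair it with a later measurement.

Thaw the PBMCs and purify B cells by negative selection. Culture each person's cells with and without 20 ng/mL IL-13. At 30 minutes, lyse an aliquot for the ELISA, leaving the rest in culture. After one day, stain for viability, CD19 and CD23, and run the cells on the cytometer.

Among live B cells, subtract the untreated culture's CD23-positive percentage from the treated culture's. Don't substitute a stain of fresh cells, whose CD23 varies widely and drops quickly without stimulation.

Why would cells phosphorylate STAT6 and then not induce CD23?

Human cells naturally make a truncated splice form of IL-13Rα1. In engineered B-cell lines carrying both forms, more of the short one means less CD23 with similar early phosphorylation. In donors, a higher ratio of short to full-length mRNA goes with weaker induction. That makes the isoform a possible cause in people, but other differences, including survival after thawing, haven't been ruled out.

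Next, plot CD23 induction against the ELISA value for each twin. Repeat anyone whose results conflict, and confirm that the conflict holds in viable cells. Include everyone if you can, because checking a few pairs could miss an uncommon mismatch.

If the measurements agree, the ELISA is a fair stand-in for CD23 induction in these twins. If they repeatably conflict, calculate twin resemblance from CD23 induction. It isn't established as a stable personal trait, but overnight activation is your question, so it is the one to use.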